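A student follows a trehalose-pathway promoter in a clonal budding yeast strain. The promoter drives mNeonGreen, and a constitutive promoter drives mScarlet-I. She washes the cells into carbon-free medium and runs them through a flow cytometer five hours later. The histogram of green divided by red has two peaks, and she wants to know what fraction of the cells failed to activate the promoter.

**1. Does the lower peak identify nonresponders?**

Not necessarily. Removing glucose strongly acidifies only some cells. Despite similar commonly quoted pKa values, mNeonGreen dims in those cells while mScarlet-I stays bright, so identical promoter activity can give two peaks.

**2. Would exchanging the colors help?**

No. The acidic cells would then read falsely high.

**3. What should she measure?**

She should drive mScarlet-I from her promoter, revalidate it, and divide red height by forward-scatter height in single, unbudded cells. A starved constitutive control should give one peak on that scale.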